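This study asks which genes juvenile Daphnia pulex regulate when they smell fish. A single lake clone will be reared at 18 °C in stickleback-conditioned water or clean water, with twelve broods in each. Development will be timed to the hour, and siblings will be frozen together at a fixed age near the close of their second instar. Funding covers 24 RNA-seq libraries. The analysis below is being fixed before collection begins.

We will measure every brood's molt phase before comparing treatments. Broods of one age can occupy different molt sub-stages, which can shape expression more than the cue does. If fish-exposed broods run behind, genes that climb before molting will appear suppressed, however many replicates we have.

Each brood will get its own library, since pooling conceals phase permanently. Our markers are chitin synthase 1 (kkv) and neverland1 (nvd1), both low after a molt and high before the next. We will display them on a PCA of roughly 500 high-variance genes, assign sub-stages, and cross-tabulate these with treatment. Contrasts will be made only inside sub-stages with replication of both treatments, and we will report imbalance and exclusions.

Remaining variation will be modeled with a phase score, PC1 of the two variance-stabilized markers. A likelihood-ratio test will compare the count models `~ phase + treatment` and `~ phase`. We will present adjusted and unadjusted fold changes, and declare the effects inseparable if scores do not overlap.

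Evidence for sub-stages is limited to one clone, so if our markers show no split, all broods stay in.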